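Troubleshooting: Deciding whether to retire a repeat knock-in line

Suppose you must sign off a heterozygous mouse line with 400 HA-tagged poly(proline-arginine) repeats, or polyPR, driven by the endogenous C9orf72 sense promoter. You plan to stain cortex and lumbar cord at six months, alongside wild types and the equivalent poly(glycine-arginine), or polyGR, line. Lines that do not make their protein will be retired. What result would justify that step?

The detail to notice is long polyPR made from the endogenous promoter. It can be invisible to both anti-HA and anti-PR immunofluorescence, although matching polyGR stains clearly for HA. Such mice still lose about a fifth of their lumbar motor neurons by twelve months. Blank sections do not justify retirement, so test denatured lysate first.

1. Split tissue from each mouse, leaving one portion unfixed.
2. Homogenize that portion in RIPA with 2% SDS and inhibitors. Sonicate, then spin at 13,000g for 20 minutes at room temperature.
3. Run the supernatant in a Meso Scale Discovery sandwich immunoassay with anti-PR PR32B3 at 2 µg/ml for capture and detection. Include wild-type lysate for background and polyGR lysate for specificity.
4. Stain the fixed portion with anti-HA 3F10 and PR32B3, each at 1:100. Include wild-type sections, polyGR sections and, ideally, known polyPR aggregates. Repair any stain whose positive control fails.
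5. If both methods are negative, check repeat integrity, assay sensitivity and transcript. For RT-qPCR, place one primer across the exon 1–2 junction and one in the HA tag, and normalize to β-actin. Matching transcript levels do not establish matching protein levels.

Why staining fails is unresolved. Antibodies might miss the native shape of soluble polyPR, an untested idea that does not directly explain the failed tag stain. The protein might instead be too scarce or diffuse to see. Positive lysate cannot separate these explanations, and the procedure is the same under either.

The failure is known for one line at six months, while lysate detection is known at three, so the assay has not been shown to beat staining at one age. Your split samples check that directly. Benefit from antigen retrieval or amplification is not established.

If sections show specific signal, report its location without assuming that unstained areas lack polyPR. If only the lysate is positive, report expression with unknown localization and continue phenotyping.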